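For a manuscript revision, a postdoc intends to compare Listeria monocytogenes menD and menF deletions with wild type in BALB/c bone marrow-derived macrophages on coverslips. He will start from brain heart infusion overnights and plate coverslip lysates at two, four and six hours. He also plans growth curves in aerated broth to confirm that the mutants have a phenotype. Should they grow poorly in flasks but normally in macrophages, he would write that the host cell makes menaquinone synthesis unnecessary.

He should expect exactly that pattern, and it will not support the sentence. Both mutants grow poorly in aerated brain heart infusion, yet after rich-broth preculture they multiply normally in macrophages for several hours. After preculture with limiting menaquinone, their intracellular multiplication is impaired. Cofactor retained from the broth probably covers a few divisions. The flask control thus offers no protection against the wrong conclusion.

The revision that matters most is a menaquinone-limited inoculum. He should grow all three strains overnight in minimal medium containing 25 ng/ml menaquinone, as the deletions cannot grow in that medium with none. He should retain the broth overnights and add a third set in the same minimal medium with ample menaquinone, which will reveal any harm done by the medium itself.

All nine cultures should be washed and used at equal viable counts, with the doses confirmed by plating. Each needs two dishes of coverslips. In one, the infected cells receive 50 μg/ml menaquinone, and in the other they receive only its solvent.

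His sampling times can stay. The two-hour count, taken after entry and removal of extracellular bacteria, should be the baseline for each dish. He should divide the four-hour and six-hour counts by it and compare each mutant's fold increase with that of wild type handled the same way. Using the input dose as the baseline would confuse replication with the slightly weaker invasion of limited mutants.

The outcome then determines what he writes. A defect after ample supply, or one that added menaquinone leaves unchanged, calls for work on the medium, starvation injury, delivery of the supplement or a missing pathway intermediate before resubmission. If the defect is confined to limited mutants and the supplement corrects it, the manuscript should say that the need for menaquinone synthesis in macrophages depends on the bacteria's prior supply.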